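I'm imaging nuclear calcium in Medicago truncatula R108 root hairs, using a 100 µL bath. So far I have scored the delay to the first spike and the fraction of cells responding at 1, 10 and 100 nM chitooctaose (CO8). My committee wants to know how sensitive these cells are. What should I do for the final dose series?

Protect the CO8 while you image. Your roots' chitinases can consume about half within 10 minutes, so merely adding more dose levels would still underestimate sensitivity.

Bathe each root in 1 mM acetazolamide for 30 minutes, then exchange the bath for CO8 made up with the same inhibitor concentration. Keeping it there matters because roots can go on releasing enzymes. Expect spiking to begin sooner and at lower doses. Repeat the series with matched solvent, include acetazolamide without CO8, and show your committee both curves, explaining that the inhibitor only slows digestion.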